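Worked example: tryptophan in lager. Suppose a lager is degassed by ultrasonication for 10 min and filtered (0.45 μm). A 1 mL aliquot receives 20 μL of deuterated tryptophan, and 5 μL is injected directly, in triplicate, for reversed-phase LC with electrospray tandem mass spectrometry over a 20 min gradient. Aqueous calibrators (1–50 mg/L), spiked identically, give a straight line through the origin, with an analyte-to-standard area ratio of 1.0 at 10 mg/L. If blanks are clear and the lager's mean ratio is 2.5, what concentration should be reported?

Your calibration passes through the origin with a ratio of 1.0 at 10 mg/L, so the slope is 0.10 per mg/L and a ratio of 2.5 corresponds to 25 mg/L. That is well inside the calibrated range and is plausible for a lager. Adding 20 μL of standard dilutes the aliquot by about 2%, but the calibrators were spiked identically, so this cancels.

The main question is whether aqueous calibrators can represent directly injected beer, whose other components can suppress electrospray ionisation. Absolute peak areas may well fall, but deuterated tryptophan elutes almost together with the analyte and is suppressed to nearly the same degree, preserving the ratio. Deuteration can shift retention slightly, so a sharp change in suppression across the two peaks could introduce bias. With a 20 min gradient, however, salts and most sugars elute well before tryptophan, and the two peaks should overlap extensively. As a rough estimate, any remaining bias would be a few percent.

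The standard also goes in after degassing and filtration, so it cannot correct for losses during those steps. Those losses would need to reach several percent to matter. Free tryptophan is nonvolatile and far below its solubility limit here, and little should be retained by a 0.45 μm filter or degraded by ten minutes of ordinary ultrasonic degassing.

You should report 25 mg/L of free tryptophan in the lager, with no further dilution or recovery correction. The word "free" is worth including because, without hydrolysis, the method does not count tryptophan bound in peptides or proteins.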